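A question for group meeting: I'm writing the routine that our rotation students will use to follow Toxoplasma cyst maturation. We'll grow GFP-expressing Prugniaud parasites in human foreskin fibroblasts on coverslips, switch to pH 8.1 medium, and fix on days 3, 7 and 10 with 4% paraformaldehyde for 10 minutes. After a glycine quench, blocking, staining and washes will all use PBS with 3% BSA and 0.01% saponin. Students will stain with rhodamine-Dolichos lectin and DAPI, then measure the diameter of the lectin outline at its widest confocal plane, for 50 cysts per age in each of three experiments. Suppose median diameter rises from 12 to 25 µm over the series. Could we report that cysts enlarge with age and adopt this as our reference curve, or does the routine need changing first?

Your day 3 and day 10 cysts will differ in wall maturity as well as size, so I first wonder whether the stain could mimic growth. Saponin at 0.01% is mild and its effect is reversible, but you keep it in every staining and washing step. A mature wall might restrict access to the interior, which would matter for locating a matrix protein. You only need the lectin to mark the perimeter, though. A thicker or brighter wall could shift that edge by perhaps a micrometre, which is nowhere near your 13 µm difference.

Could young cysts shrink more during fixation? Possibly a little, but they would have to lose about half their diameter to explain this, which is implausible with brief paraformaldehyde and no dehydration. Using the widest confocal plane avoids glancing sections. Cysts may flatten in a fibroblast, but that only complicates conversion to volume, and you are reporting diameter.

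Then I wonder whether you are sampling comparable populations. Faint young cysts could be overlooked, but if those are the smallest, missing them would raise the early median and understate growth. Reinvasion could add young cysts to later coverslips, which would also tend to flatten the curve. Alkaline medium stresses the host cells and could cause some selective loss, but nothing you describe suggests enough to double the median, and enlargement is what continued parasite replication should produce. Three independent experiments let you see whether the trend repeats.

I am confident that the routine suits this measurement. If the rise appears in each experiment, report that cysts enlarge with age under these culture conditions, and adopt it unchanged as your reference curve of diameter against days since induction.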